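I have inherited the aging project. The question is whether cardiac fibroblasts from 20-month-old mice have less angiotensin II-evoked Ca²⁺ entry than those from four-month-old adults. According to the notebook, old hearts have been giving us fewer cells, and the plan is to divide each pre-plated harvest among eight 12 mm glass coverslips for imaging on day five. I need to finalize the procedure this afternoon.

If I simply divide each harvest by eight, the old cells will be sparser. That alone could produce an apparent aging effect, because sparse fibroblasts become myofibroblast-like by day five, release less Ca²⁺ and can lose detectable entry. Equal numbers would not be enough either. Spreading 10,000 over 12 mm gives about 90 cells/mm², and I want more than about 300.

I will therefore shrink the wetted area, and make fewer coverslips if necessary. Each dry coverslip gets 10,000 cells in a 10 µL bead. At 5–6 mm wide, that is roughly 350–500 cells/mm². After one to two hours in a humid incubator, with the bead still wet, I will ease in 1–2 mL of medium. For at least the last 24 hours, 0.01% bovine serum albumin replaces serum.

I will record from cell interiors in the middle of each patch, match nuclear counts between ages, and stain spares for the myofibroblast marker α-smooth muscle actin. Since 300 is a lightly supported figure, missing entry in young controls would call for a density series.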